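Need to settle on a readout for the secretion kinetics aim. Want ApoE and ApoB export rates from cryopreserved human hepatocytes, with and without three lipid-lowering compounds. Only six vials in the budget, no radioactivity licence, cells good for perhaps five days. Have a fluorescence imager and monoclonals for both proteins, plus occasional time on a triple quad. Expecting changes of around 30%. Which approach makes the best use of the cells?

I'd measure accumulation in the medium by sandwich ELISA, sampling the same wells over time. It needs few cells and no label, and is precise enough for a 30% change, which blots would struggle to resolve. The monoclonals will only do if each has a compatible partner, so I'd budget for human ApoE and ApoB kits.

Use one vial as a pilot to establish dilutions, the linear collection window and non-toxic doses. Spend three or four on independent experiments, ideally with different donors, and keep the rest in reserve. At about 50,000 viable cells per well, a typical vial fills roughly one collagen-coated 96-well plate. Use the inner wells, with six per condition and vehicle on every plate.

Let the cells recover for 24 to 48 hours, pretreat for about 24 hours, then wash and add 120 µl of serum-free medium with compound. Take 15 µl at 2, 4, 6 and 8 hours, correcting for what was removed, or use separate wells if the assay needs more. Fit the slope and normalise to cell protein. Keep insulin and fatty acid supply constant, since both affect ApoB output, and finish by day four. Measure albumin and LDH to catch general suppression or toxicity, and include an MTP inhibitor such as lomitapide as a positive control for reduced ApoB. Analyse treated to vehicle ratios with each thaw as the replicate.

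Check the ApoE antibodies during the pilot. MTP inhibition can increase ApoE sialylation in hepatocytes, and the monoclonal WUE-4 under-detects sialylated ApoE on blots, which can mimic reduced export. Other antibodies and ELISAs may be unaffected, so assay medium from vehicle and each drug after an hour at 37 °C with neuraminidase or buffer alone. If digestion raises the signal unequally between conditions, digest all ApoE samples before measuring. Confirm ApoE hits on the triple quad using unglycosylated peptides.

The time course gives net export, so a compound that increases reuptake, as statins can, will look like a secretion inhibitor. For any hit, I'd use a reserve vial for a deuterated leucine pulse-chase in larger wells, immunoprecipitating from cells and medium and reading peptides on the triple quad. That helps separate synthesis, degradation and export. Targeted MS with heavy peptide standards is also the fallback if the ELISAs disappoint. Azidohomoalanine labelling would suit the imager, but methionine depletion and variable recovery make it a weaker choice for effects this small.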